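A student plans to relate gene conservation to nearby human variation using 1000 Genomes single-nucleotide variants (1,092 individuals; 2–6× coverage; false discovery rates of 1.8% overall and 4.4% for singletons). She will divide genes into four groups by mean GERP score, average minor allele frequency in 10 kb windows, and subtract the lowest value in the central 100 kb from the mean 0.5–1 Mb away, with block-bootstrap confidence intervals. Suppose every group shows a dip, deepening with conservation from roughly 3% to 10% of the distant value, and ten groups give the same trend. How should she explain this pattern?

Let's put the possible artefacts beside the signal. False calls are mostly rare, so they pull mean minor allele frequency down. If we give all 1.8% of them a frequency near zero, they lower the mean by about 1.8%, and a uniform error rate cancels from the relative dip. To create dips of 3% to 10%, we would need roughly 5% to 12% of calls near genes to be false, rising with conservation while the flanks stayed at the average. Even singletons reach only 4.4%, and conserved sequence is generally easy to map. False calls are therefore an implausible explanation.

Next, picking the lowest of ten central windows produces a small dip from noise alone. As rough estimates, we have over a hundred variants per window and 4,000 to 5,000 genes per group. If individual window means vary by 30% to 40%, the group average has an error of around 0.5%. The minimum of ten falls about 1.5 standard errors low, giving a bias of roughly 1% or less. That could inflate the shallowest dip, but it cannot supply 10% or the ordered trend across similarly sized groups.

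We are left with selection. She should explain the pattern as most consistent with stronger purifying selection in and around more conserved genes. Harmful coding and regulatory variants are held at low frequency, and their removal also affects linked neutral variation through background selection. Recombination weakens that linkage with distance, so frequencies recover in the flanks. Selective sweeps may contribute too, and this statistic alone does not separate their share from direct and background selection.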